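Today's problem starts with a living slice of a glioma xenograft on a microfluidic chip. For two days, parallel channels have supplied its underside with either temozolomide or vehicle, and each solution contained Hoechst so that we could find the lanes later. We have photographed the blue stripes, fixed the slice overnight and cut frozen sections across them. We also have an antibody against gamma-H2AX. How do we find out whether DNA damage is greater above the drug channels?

Take your picture of the Hoechst while the sections are still dry. Let the slides warm in a sealed container with desiccant, air-dry them away from light, and put them on the microscope bare, with no buffer, mountant or coverslip. Make sure you have captured both the stripes and the outline of the tissue.

Why not photograph everything after staining? Because dye that has stayed put through overnight fixation can still spread to all the nuclei once you wet the section. Your stripes widen or vanish. Leaving out DAPI won't save them, and a quick look in PBS is already a wetting. Probably leftover dye reaches cells that are now all permeable, although that explanation is untested and the speed is unknown. You can look for the effect yourselves by photographing a spare section before and after adding buffer.

With the dry picture saved, stain for gamma-H2AX. Match the two images by edges and holes, never by the damage signal. Copy the lane centers across, and compare drug with vehicle using stained area divided by tissue area in strips of equal width and depth.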